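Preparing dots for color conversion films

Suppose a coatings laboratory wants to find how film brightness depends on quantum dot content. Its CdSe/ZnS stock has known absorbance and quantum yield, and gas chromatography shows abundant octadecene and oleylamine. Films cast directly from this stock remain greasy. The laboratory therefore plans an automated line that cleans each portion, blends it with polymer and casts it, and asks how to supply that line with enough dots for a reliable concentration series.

The telling detail is the octadecene, which does not mix with methanol. The oil that spoils the films can therefore anchor the dots during cleaning. Under methanol it coats hydrophobic beads and keeps the dots with it. Ethanol loading would yield nonadhering agglomerates and send more of the stock to waste.

Condition nonporous, octadecyl-silanized glass beads of 70–110 μm with methanol. Pump in stock and methanol together, starting with 2 mL of stock per 24 mL column at no more than 10 mL/min. Rinse with about 2 VE of methanol, where VE flushes out 99.5% of a dye pulse. Only now apply ethanol, the more powerful extractant, for about 0.5 VE, stopping sooner if the outlet fluoresces. Elute in hexane.

Budget for losing about a fifth of the dots, and dose each film by the eluate's measured absorbance. Purity resembles that from a single precipitation and has been characterized for only one formulation. Recheck residual ligands and quantum yield before attributing brightness differences to dot content.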